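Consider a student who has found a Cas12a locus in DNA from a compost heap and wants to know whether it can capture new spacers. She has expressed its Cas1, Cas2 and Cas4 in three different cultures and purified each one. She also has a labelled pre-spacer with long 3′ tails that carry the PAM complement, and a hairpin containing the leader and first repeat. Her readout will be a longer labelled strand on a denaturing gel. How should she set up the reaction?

She should give Cas4 time alone with the pre-spacer before any Cas1 enters the tube. That means about 5 µM Cas4 on 10 nM DNA for 30 minutes at 18 °C, with magnesium and DTT. Only then does she add 1 µM Cas1, 5–10 µM Cas2 and the target, for 30 minutes at 30 °C.

You may remember that Cas1 activates Cas4 in some type I systems, which makes a single mix tempting. But hers is a type V-A locus, where separately purified Cas1 can switch that nuclease off. The tails then stay too long to integrate, and she could look at an empty lane and dismiss three perfectly good proteins. Co-expressing and co-purifying all three is the other way around the problem.

Nanomolar Cas4 will probably do too little, while too much digestion destroys the DNA, so she should adjust dose and time until a shortened species persists. The evidence for this order comes from just one system. Hers is new, so she should run the single mix alongside.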